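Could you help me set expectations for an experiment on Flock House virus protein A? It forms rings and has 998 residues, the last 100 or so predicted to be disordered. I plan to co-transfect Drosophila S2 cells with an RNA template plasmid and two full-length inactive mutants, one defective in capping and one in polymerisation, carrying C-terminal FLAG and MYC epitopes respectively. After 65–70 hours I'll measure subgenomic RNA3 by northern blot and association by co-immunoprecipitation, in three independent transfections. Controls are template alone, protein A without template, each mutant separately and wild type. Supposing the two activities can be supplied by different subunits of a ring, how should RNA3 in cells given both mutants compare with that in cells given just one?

I'll start with what RNA3 requires. Protein A must copy the template into negative strands, then make and cap positive strands. The polymerase mutant cannot synthesise RNA at all. The capping mutant might make some negative strand, but should not sustain appreciable accumulation of positive strands. If subunits can share the work, a mixed ring restores both functions.

Could the tags prevent that? They would have to disrupt folding or assembly substantially, but FLAG and MYC are short and follow roughly 100 residues predicted to be flexible. I think serious interference is unlikely.

Would enough rings be mixed? Co-transfected cells commonly take up both plasmids, and both full-length proteins go to the same mitochondrial membranes. With about twelve subunits per ring and similar expression, random assembly would put both mutants in nearly every ring. Each would still contain fewer working sites than wild type, which could reduce the yield without abolishing it.

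I also wonder whether recombination could recreate wild-type protein A and mimic rescue. That requires a rare event yielding a functional, replicable sequence, whereas complementation is available in most co-transfected cells. It is an unlikely source of a strong signal. The template-alone control separately checks that the template supplies no active protein itself.

I therefore expect a clear RNA3 band with both mutants, well above the absent or near-background signal with either alone, and probably below wild type. MYC should also co-precipitate with FLAG, consistent with mixed assemblies, although that alone would not place the cooperation within a single ring.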